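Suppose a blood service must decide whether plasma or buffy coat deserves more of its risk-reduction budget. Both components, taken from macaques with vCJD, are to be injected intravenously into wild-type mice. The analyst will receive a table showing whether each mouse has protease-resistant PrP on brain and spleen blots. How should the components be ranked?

Most people would divide blot-positive mice by mice injected and compare the fractions. To see why that fails, follow a sick mouse into the table.

It may have classical, blot-positive disease (C), deposits confined to the spinal cord (S), or unexplained signs or lesions with no detectable abnormal PrP (U). Among N recipients, disease affects (C + S + U)/N, but the table gives C/N. Overall, blots miss more than half of neurologically sick recipients, and at least some of those carry transmissible prions.

That loss would cancel in a ratio if it were proportionally equal for both components. However, blot-negative forms make up more of the disease after plasma, so the table makes plasma look relatively safer than it is.

Each missing term dictates a measurement.

1. Finding S requires the cord. Keep fixed and frozen cervical, thoracic and lumbar levels with dorsal roots, alongside spleen and brain with brainstem. Perform PrP immunohistochemistry whatever the blot result, for example with SAF-32, verified on positive and aged negative cord.
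2. Finding U requires readouts independent of PrP. Record limb and tail weakness, and score spongiform change and vacuolation blind in each brain region and cord level.
3. Interpreting U requires equally old mice given uninfected macaque components. Matching changes in them suggest age, foreign blood or artefact.
4. Cases in U are only suspected, so exclude other causes and bioassay some. Score those recipients just as fully, because transmission is partial and often blot-negative again. Negative PMCA or RT-QuIC cannot remove a case.
5. Sampling healthy survivors adds H, the symptom-free mice with spinal deposits. Their infectivity isn't established, so keep that term distinct.

For each component, report C/N, then add S, H and U to the numerator in turn. Use the ranking for the budget if it holds across these counts, and otherwise report it as unresolved.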